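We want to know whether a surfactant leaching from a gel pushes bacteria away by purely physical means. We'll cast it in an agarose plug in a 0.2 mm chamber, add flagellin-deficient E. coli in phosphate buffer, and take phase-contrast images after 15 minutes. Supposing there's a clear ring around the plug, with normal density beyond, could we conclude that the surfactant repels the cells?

You'd be inferring that cells left a region without knowing that they ever occupied it. When a suspension is run in around an existing object, a sheath of the earlier liquid may stay put. Particles with no propulsion enter it very slowly, so it looks just like a zone that has been cleared.

Your plug is such an object, and your cells would take nearly two hours to diffuse across even 50 µm. The surfactant could therefore get credit for a ring created by filling the chamber.

So no, the ring alone wouldn't show repulsion. Non-swimming E. coli can leave an empty band beside agarose, probably through this incomplete displacement, although the explanation is untested. Load the same cells around a buffer-only plug and image immediately as well as at 15 minutes. A loading gap should be there from the start, need no surfactant, exclude inert cell-sized beads, and admit swimmers. Those swimmers, with nothing to respond to, are your baseline for what full access to the edge looks like. If they're excluded too, look for a skirt of gel or a misplaced boundary. Measure from the gel edge to half the plateau density, and pursue repulsion only if surfactant plugs give reproducibly wider gaps than blanks, after ruling out fluid flow.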